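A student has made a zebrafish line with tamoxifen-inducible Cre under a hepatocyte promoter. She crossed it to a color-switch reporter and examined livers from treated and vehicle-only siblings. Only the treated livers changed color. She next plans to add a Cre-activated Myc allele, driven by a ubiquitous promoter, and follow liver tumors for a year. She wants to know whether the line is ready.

**1. What would most people check first, and why is it insufficient?**

They would compare treated and untreated livers, as she did. However, Cre transgenes can recombine without inducer in tissues their promoter would not predict. Pax8rtTA;TetOCre mice, for example, have clean untreated oviducts but recombine in thymic epithelium, where RB family inactivation causes fatal overgrowth.

**2. What else should she collect?**

She should add tissues where Myc could cause disease, because recombination is permanent and rare cells can expand. Myc drives T-cell leukemia in zebrafish, so thymus and kidney marrow come first. She should section these from about six treated and six never-treated fish of equal age, confirm that the reporter works in lymphoid cells, and divide switched lymphoid cells by all lymphoid cells. The untreated fish reveal whether her line leaks.

**3. What if untreated thymus is labeled?**

A reporter cannot show consequences. She should pilot the Myc genotype with and without inducer, alongside Cre-negative siblings, through the intended endpoint. Early leukemia would call for another driver or a shorter experiment.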